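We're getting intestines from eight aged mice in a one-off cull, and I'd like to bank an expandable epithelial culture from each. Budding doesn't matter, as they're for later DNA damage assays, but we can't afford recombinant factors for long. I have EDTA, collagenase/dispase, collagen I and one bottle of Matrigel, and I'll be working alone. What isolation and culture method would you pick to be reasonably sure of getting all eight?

I'd grow EDTA-released crypts in Matrigel with 50% L-WRN conditioned medium, which cheaply supplies Wnt3a, R-spondin and Noggin and gives fast-growing cysts. I'd also digest the leftover wall for fetal-like spheroids, which need no added factors once established. Get the medium now and rehearse both on a spare mouse, ideally aged, as spheroid yield at that age is uncertain.

- Open and rinse 10 cm of proximal small intestine from each animal immediately, hold it on ice, and process in pairs.
- Scrape off the villi, chop, and rock in 2 to 5 mM EDTA for 30 minutes at 4°C. Shake, filter at 70 µm and spin at 200 g.
- Plate four 25 µL domes per mouse at about 500 crypts each, as aged crypts establish less well. That uses under 1 mL of Matrigel.
- Digest the wall in collagenase/dispase, wash, and seed in EGF/Noggin/R-spondin medium onto 150 µL of set Matrigel. After an hour at 37°C, remove the liquid and cover with 100 µL of gel, since these cells often fail unless they attach first. Feed that medium for 48 hours, then basal medium.
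- Add Primocin, plus 10 µM Y-27632 for the first two or three days.
- Split about 1:3 into domes every three to five days (four to six for spheroids), and bank several vials by passage three.

As insurance, slow-freeze spare crypts from every mouse in 10% DMSO with serum, and keep spare tissue in cold medium overnight for a second attempt.

If you can't get L-WRN, establish crypts in recombinant EGF, Noggin and R-spondin and freeze early. Collagen I can stretch your Matrigel later, but it alters cell state, so match culture type, matrix and passage across your damage assays.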